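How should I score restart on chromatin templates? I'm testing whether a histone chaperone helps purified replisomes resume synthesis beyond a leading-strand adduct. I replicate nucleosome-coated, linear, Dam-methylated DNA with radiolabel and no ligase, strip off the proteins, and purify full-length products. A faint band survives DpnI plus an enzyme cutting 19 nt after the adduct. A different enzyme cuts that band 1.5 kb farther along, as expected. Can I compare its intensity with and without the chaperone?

Not yet. Lagging-strand daughters can resist your nearby cut and are also cleavable far downstream. Add different unique sites around 50 and 85 nt, which long re-priming gaps still protect. Compare cumulative digests on native-then-denaturing gels, choosing the shortest window that removes Okazaki fragments from the resistant band but preserves both stalled and restart strands. Those two must require the adduct and origin firing. The spacing has only qualitative support from one yeast system, so check it with and without your chaperone. Then compare restart strands, treating each signal as a lower bound.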